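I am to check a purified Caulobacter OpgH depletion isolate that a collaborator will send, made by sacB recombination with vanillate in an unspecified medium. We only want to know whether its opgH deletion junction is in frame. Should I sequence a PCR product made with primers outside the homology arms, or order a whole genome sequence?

The inducible copy might seem likely to confuse the PCR, but these primers flank only the native locus.

What catches my eye is the unknown construction history. Conditions that sustain a finished mutant can eliminate most cells on their way to becoming one. OpgH depletion strains are built in M2G with inducer because recovery in PYE can approach zero, probably owing to its low osmolarity. If our collaborator uses PYE, this isolate could be a rare survivor.

That would mislead me if I were inferring anything from how often deletions appear. But I am reading one junction in one clone, and its frame reads the same however many siblings died. I will sequence the PCR product, which is cheaper and fully answers the question.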